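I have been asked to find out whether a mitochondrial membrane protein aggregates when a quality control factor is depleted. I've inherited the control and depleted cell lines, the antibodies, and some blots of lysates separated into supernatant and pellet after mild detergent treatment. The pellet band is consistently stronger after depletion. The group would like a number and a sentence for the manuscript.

What is actually in that band? It could be resistant aggregate, or it could be material that would disperse with a little force. Repeating the blot won't separate them. My instinct is to avoid sonication to protect any aggregates, but then I could claim only reduced extractability. I need both treatments side by side, since the comparison could overturn the conclusion.

I'll match the cell lysates at about 2 mg/mL, or 1 mg/mL if I use mitochondria. They get 30 minutes on ice in buffered saline containing protease inhibitors and 1.5% dodecyl maltoside. After setting input aside, I'll split each and sonicate one half, trying eight 5-second pulses on ice and watching for heat and froth. This has to happen in detergent before the spin. Once the pellet is in denaturant, the partition is already decided.

Both halves then spin at 20,000 × g for 20 minutes at 4°C. I'll keep the supernatants, rinse the pellets twice in PBS, and shake each hard for an hour in its starting volume of buffered 8 M urea with 1% SDS. Blotting equal volumes gives me pellet/(pellet + supernatant). The two should sum to the input, and total abundance gets its own panel because it may drop too.

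How will I trust the power setting? A known aggregating matrix protein must stay in the depleted pellet, while SOD2 and VDAC come out. If in doubt, I'll add pulses until my target levels off with those controls holding. The evidence behind this is narrow, so there is no correction factor I can borrow.

If the excess survives, my sentence says aggregation is supported. If it goes while the known aggregate remains, it says detergent-insoluble but sonication-sensitive. That could mean weak aggregates or poorly extracted membrane, so I'll show both numbers and make no claim of native folding.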